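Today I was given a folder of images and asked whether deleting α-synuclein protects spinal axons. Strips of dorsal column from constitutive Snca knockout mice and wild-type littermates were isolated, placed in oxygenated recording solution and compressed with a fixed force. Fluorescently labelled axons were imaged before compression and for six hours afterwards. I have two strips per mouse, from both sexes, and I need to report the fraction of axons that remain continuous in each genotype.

The detail that matters is that these are isolated strips in which axons are counted directly. This genotype would make me cautious if I were inferring protection from walking. A contused knockout can step worse than a control while retaining more axons, probably because injury exposes weak descending dopamine drive. For that job I would score the animals before and 15 minutes after a D1/D5 agonist.

Nothing in this folder depends on the brain driving a stepping circuit, though. I can see whether an axon is continuous, and there is no motor performance for an agonist to rescue. The ordinary comparison will answer the question.

I'll have the filenames coded, fix my definition of fragmentation, and identify the intact axons in each baseline image. Then I'll divide the number still continuous at six hours by that starting number. I'll average the two strips so that each mouse contributes one value, compare genotypes with sex in the model, and report the difference with a confidence interval. A higher fraction in knockouts would support early axon protection in this preparation.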